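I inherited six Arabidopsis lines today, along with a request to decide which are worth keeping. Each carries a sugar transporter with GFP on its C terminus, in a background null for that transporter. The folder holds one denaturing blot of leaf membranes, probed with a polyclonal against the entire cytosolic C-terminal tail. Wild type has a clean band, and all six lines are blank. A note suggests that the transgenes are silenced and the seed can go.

What tells me that this antibody can see the GFP version? The only positive lane contains native transporter. Every tail residue survives in the fusion, but the last one is now joined to a linker. A serum against so short a stretch may depend almost wholly on the free end, and SDS won't give that back. I don't know that this has happened, and evidence on how often it does is scant, but silencing and failed recognition would look identical here.

I'll run wild type, the null and all six lines on replicate blots. One gets the tail serum, and one gets an antibody to a region far from the tag. Anti-GFP will also do for this purpose, since the null background leaves no untagged transporter to account for. I'm looking for a band roughly 27 kDa above the native one. Free GFP alone won't count.

If that band appears only with the second antibody, the line expresses the fusion and the serum misses it. If nothing detects it, I'll record "expression unconfirmed". The seed stays until I've looked.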